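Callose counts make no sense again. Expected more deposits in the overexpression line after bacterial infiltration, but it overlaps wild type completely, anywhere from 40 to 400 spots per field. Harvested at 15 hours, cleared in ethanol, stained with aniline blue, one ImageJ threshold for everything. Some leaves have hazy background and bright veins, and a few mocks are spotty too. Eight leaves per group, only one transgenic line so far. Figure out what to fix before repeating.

Fix the imaging and counting first, because haze and veins under one threshold could produce much of that range. You can't yet tell whether the line differs.

1. Check your existing images. Count about 20 blind by hand and compare with ImageJ. If they disagree, subtract background, exclude veins, edges and wounds, and filter by size and circularity before applying common settings. Try ilastik if that fails.
2. Clear completely in 3:1 ethanol to acetic acid, rehydrate, and stain for two hours in the dark with 0.01% aniline blue in 150 mM potassium phosphate, pH 9.5. Fix the exposure and include an unstained leaf to identify autofluorescence.
3. Spotty mocks suggest wounding or stressed plants. Infiltrate matched leaves gently, image away from the syringe mark, and include untouched leaves.
4. Check the stimulus. Virulent DC3000 suppresses callose, so include a hrcC mutant or 1 µM flg22. Fifteen hours is fine.
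5. Average five or six fields per leaf and treat plants as replicates, using 8 to 12 per group across three experiments.

Add a second independent line, and confirm overexpression in infiltrated leaves at 15 hours against infected wild type, with mocks alongside and ideally for protein too. Infection can induce the native gene enough to close the gap, and Pseudomonas can shift 35S output either way or not at all, with results differing between labs. If overexpression holds, mocks are clean, flg22 works and the groups still overlap, try 100 nM in case the response is saturated before accepting no effect.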